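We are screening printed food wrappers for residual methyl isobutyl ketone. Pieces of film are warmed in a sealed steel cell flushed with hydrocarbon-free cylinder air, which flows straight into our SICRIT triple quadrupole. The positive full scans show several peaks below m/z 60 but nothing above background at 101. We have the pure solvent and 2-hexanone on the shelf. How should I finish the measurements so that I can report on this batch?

A report of "not detected" could clear wrappers that still contain solvent. Your gas probably holds very little water, and the discharge can then protonate through an m/z 29 ion, thought to be N₂H⁺, instead of mainly forming NO⁺ adducts. Because N₂ has a proton affinity some 320–350 kJ/mol below those of small ketones, the newly formed MH⁺ can fragment almost entirely with the collision energy off. Your low peaks may be the solvent.

1. Record an empty-cell blank from m/z 10. Signals at 29, 30 and 32 point to dry chemistry.
2. Most importantly, route about three quarters of the inlet flow through pure water and equilibrate for eight minutes or longer. Look for clusters at 37 and 55.
3. Calibrate at 101, watch the hydrate at 119, and measure fresh film pieces at identical humidity.
4. To distinguish isomers, return to dry gas, let it stabilise, and compare with dry spectra of both standards. Branched ketones can favour 59, 41 or 43, whereas 2-hexanone gives 45 and 55.

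These patterns are known for only a few compounds, so rely on your own standards.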